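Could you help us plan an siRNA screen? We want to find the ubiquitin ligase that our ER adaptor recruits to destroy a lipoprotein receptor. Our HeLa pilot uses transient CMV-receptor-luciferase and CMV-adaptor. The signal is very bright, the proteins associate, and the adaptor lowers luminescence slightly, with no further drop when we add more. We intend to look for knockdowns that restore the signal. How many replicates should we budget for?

Your receptor is driven by CMV, and extra adaptor achieves nothing despite binding. That suggests the endogenous degradation machinery is saturated, leaving little loss for any knockdown to reverse. Before budgeting replicates, rebuild the reporter with a weaker promoter, such as SFFV U3. Hold adaptor and total DNA steady while stepping the reporter down, measuring each dose with and without adaptor. Saturation is unproven, but a growing percentage loss would support it. Choose a reliably detectable dose where that loss plateaus, then tune the adaptor. Size the screen from that pilot.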